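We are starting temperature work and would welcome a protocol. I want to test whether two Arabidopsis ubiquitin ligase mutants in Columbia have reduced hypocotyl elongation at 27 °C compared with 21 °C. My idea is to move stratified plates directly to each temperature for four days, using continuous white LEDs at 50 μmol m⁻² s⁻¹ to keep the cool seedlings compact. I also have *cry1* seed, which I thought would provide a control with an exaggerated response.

Change the light or the schedule before testing your mutants. In continuous light, a moderate intensity like yours can cost young wild-type seedlings half or more of their response, and at 100 little remains. CRY1 masks the response, so your compact controls would make partial defects harder to see.

1. Settle intensity, timing and photoperiod as one decision. For your four-day assay in continuous light, I recommend about 10 μmol m⁻² s⁻¹, where warm seedlings should be around two and a half times as long as cool ones. If you prefer 100, hold every plate at 21 °C for four days, then shift half to 27 °C for four more. A week of eight-hour days can also give about a threefold length difference at 150 without pre-growth, but compare short and long days in your chambers first.

2. Revise your expectation for *cry1*. It should exceed wild type's percent response under your original plan, but fall below it in dim light or the transfer assay. That would not mean the control had failed, nor prove that CRY1 directly promotes warm signaling.

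3. Run wild type and *cry1* at 10, 40 and 100 on your chosen schedule. These recommendations have a small evidence base, and your LED spectrum may shift the values. If wild type responds poorly in continuous light while *cry1* responds well, dim further or add the cool days.

4. Test the ligase mutants beside wild type under the selected conditions, using three biological replicates of at least 30 seedlings per group. For the transfer version, add *pif4*, which should be almost unresponsive, and *phyB*, which should retain roughly a third of the normal response.

5. Compute each genotype's percent increase from mean lengths as 100 × (L27 − L21)/L21, and divide each mutant's result by wild type's. Include absolute lengths in your report, because a mutant that is already tall at 21 °C can score low despite substantial growth.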